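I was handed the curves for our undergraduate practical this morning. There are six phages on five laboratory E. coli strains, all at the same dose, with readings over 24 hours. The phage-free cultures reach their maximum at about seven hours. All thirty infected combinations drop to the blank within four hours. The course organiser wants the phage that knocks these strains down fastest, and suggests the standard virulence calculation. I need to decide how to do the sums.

My one question about the standard calculation is whether anything important happens after it stops. It ends when the control becomes stationary, so it can shrink the apparent host range of a phage that lyses later. If I were surveying breadth with such phages in the set, I would integrate for the full 24 hours.

Here, though, every combination has lysed by hour four, and the controls keep growing until hour seven. There is no unseen killing left to discover. The organiser also cares about speed, which is exactly what the early endpoint rewards, so I will use it.

I will subtract blanks, locate the onset of stationary phase for each strain, and integrate both curves up to that time. For each pair I will calculate one minus the infected area divided by the control area. Then I will average the five values for each phage and recommend the highest, after glancing at its curves to see that it acts promptly on every strain. I will note the dose beside the ranking.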